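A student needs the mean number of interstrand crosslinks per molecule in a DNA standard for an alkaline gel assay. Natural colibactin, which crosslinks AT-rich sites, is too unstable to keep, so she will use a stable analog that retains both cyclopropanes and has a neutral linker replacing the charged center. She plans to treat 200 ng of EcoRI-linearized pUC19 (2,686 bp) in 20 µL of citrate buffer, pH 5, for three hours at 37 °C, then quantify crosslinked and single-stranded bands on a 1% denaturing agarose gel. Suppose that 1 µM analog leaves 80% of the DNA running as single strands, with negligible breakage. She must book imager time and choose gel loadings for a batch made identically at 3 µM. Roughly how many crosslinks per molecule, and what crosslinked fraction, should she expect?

One crosslink is enough to hold the strands together, so the single-stranded band counts molecules with none. If crosslinks land independently, the mean at 1 µM is −ln(0.80), or 0.22 per molecule. Tripling that gives 0.67, provided the reaction stays proportional to dose.

Could the analog run short? Taking 650 Da per base pair, 200 ng in 20 µL is about 5.7 nM plasmid, so 1 µM supplies roughly 175 analog molecules per plasmid and only 0.22 end up as crosslinks. That leaves out monoadducts and hydrolysis, but with DNA unchanged, those should take about the same fraction at either dose.

Could the sites run short instead? The neutral linker may weaken binding or alter the AT preference, but the 1 µM result already includes that. Even with only ten usable sites, I would be filling about 7% of them, and 2,686 bp should offer many more. Reversible binding could also saturate before reaction. In a simple binding model, a dissociation constant of 10 µM would lower the mean only to about 0.57, so a large shortfall needs low micromolar affinity or tighter. I can't exclude that, but nothing suggests it for a compound stripped of its charge. Nor do I have reason to expect precipitation at 3 µM.

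That leaves the readout. Alkylated bases can become strand breaks in alkali, which would drain both bands. However, breakage is negligible at 1 µM, and tripling a very small rate should leave it minor. Molecules with several crosslinks will run with those carrying one, so the crosslinked fraction is 1 − 0.8³, or 49%, rather than 60%.

I'm fairly confident she should expect about 0.67 crosslinks per molecule and roughly half the DNA crosslinked. She can keep the loading and imager time used at 1 µM, since each band should fall between the two intensities she has already measured.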